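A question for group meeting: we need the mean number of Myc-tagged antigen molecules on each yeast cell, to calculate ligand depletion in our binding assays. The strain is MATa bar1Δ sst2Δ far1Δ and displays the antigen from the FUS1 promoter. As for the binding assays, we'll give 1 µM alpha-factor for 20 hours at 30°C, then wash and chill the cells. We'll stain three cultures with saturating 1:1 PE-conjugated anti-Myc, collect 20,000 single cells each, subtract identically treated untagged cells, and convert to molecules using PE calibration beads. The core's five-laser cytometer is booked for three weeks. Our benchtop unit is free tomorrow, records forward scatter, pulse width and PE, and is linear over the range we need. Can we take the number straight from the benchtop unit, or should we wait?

You're measuring one fluorophore, and the benchtop is linear over your range, so extra lasers would only help if these cells presented something it couldn't sort out. The long pheromone treatment is where I'd look for that. Without Bar1 the cells don't destroy alpha-factor, and without Sst2 they respond very strongly. Twenty hours of arrest would produce large, misshapen cells, some of them dying, and I might then want a viability channel. But yours also lack Far1, which the pathway needs to impose that arrest. They should induce FUS1 while continuing to divide, so I have little reason to expect a culture of dying giants.

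They may still be somewhat elongated or sticky. Forward scatter and pulse width let you exclude clumps, and side scatter would add little. A mother with an attached bud can count as one event on either instrument. Any change in autofluorescence or nonspecific staining caused by the treatment should also appear in your identically treated untagged cells and be subtracted.

Then there's the antibody, which has to carry a bulky PE to a tag on the cell wall. It is saturating, the cells are chilled to limit further trafficking, and the 1:1 conjugate means each bound antibody contributes one PE. Some tags could be hidden, or one bivalent antibody could occupy two, so strictly you are counting bound antibodies. That is the usual limit of this method, and the core's machine would share it. The beads carry the same fluorophore as the cells, so differences in laser and detector efficiency cancel in the conversion.

Finally, the induction matches your binding assays, so the mean describes the cells that will actually take up your ligand. I'm confident that waiting three weeks would not improve it. Run the benchtop tomorrow and use its number.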